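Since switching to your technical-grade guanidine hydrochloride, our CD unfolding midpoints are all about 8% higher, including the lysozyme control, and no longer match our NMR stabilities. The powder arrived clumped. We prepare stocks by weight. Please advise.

The likeliest cause is absorbed water. Guanidine hydrochloride is hygroscopic, and about 7% moisture would explain both the clumping and midpoints that appear 8% higher.

Please check your stock by refractive index against its buffer, using the Nozaki equation. A nominal 6.0 M stock should read about 5.55 M if this is right. You can then rescale data from that stock without repeating the titrations. Measure each new stock this way, and store the powder sealed over desiccant.

If the concentration is correct, or lysozyme remains off after correction, check the pH of the final solutions, then suspect salt impurities, which also skew refractometry. In that case, switch to a grade of at least 99% or a ready-made 8 M solution, either of which is preferable for CD. Please send us the lot number so we can investigate the clumping.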